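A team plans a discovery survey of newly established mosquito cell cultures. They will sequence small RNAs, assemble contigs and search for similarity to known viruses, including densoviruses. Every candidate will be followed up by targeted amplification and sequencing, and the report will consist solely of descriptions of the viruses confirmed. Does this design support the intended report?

Start with how a virus reaches the report. Its sequence must be present in a culture, give rise to small RNAs, contribute enough reads to be recognised and pass follow-up. For a resident virus, therefore:

P(reported) = s × d × c.

Here s is the chance that it yields small RNAs, d is the chance of recognition given those RNAs, and c is the chance of confirmation given recognition.

To read "unreported" as "absent," one would have to assume that this product is close to one. That assumption can fail, since a Mos55 cell stock can be positive for densovirus by RT-PCR and yield no detectable densoviral small RNAs. Clearing a stock consequently takes a direct test.

This team never makes that inference. Each of its claims concerns a virus that has passed all three stages and has its own confirming evidence. A low value of s or d shortens the catalogue without weakening any entry, and small RNA sequencing does reveal many persistent infections. The team should sequence, assemble and follow up its candidates as planned.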